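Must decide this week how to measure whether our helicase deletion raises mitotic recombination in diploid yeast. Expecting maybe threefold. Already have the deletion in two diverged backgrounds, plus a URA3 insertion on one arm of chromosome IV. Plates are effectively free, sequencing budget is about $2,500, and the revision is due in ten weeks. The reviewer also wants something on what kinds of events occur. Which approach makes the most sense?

I'd run a 5-FOA fluctuation assay in the hybrid diploid, then sequence independent resistant clones. The plates should comfortably resolve a threefold change, leaving your budget for identifying event types.

- In weeks 1 and 2, cross the backgrounds to make homozygous deletion and matched wild-type diploids. Each needs a single URA3 insertion, with both native copies inactive. If convenient, add a drug marker on the opposite arm of the same homologue to flag chromosome loss.
- In weeks 3 and 4, pilot the dilutions, then grow 12 to 24 cultures per genotype from about 100 cells each in 1 mL YPD. Plate on 5-FOA, and on YPD for viable counts. Repeat with independent diploids, and estimate rates and confidence intervals with rSalvador, correcting for the fraction plated.
- By week 5, submit about 20 clones per genotype, one per culture, plus the parents and starting diploids, for 30x sequencing. This fits at about $50 each, so confirm price and turnaround now.

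Homozygosity running to the telomere indicates a crossover or break-induced replication, which a single selected clone can't distinguish. An interstitial tract at normal depth indicates gene conversion, while halved depth means deletion or chromosome loss. Genotyping errors can mimic short conversions, so count tracts of fewer than ten consecutive SNPs only if confirmed by Sanger sequencing or 4:0 segregation in a tetrad. If flanking SNPs remain heterozygous, check for a URA3 mutation. Multiply each class's share by the total rate, bearing in mind that 20 clones will reveal only large shifts.

Some helicases, notably Sgs1, suppress recombination between diverged sequences, so include a nonhybrid pair in the plate assay to see whether the effect depends on divergence.

Sequencing mutation accumulation lines is better if the reviewer insists on an unselected, genome-wide spectrum, but a month or more of passaging leaves little slack. Red/white sectoring can demonstrate reciprocal crossovers, at the cost of more strain building.

Check where URA3 sits before starting. A distal insertion reports crossovers along most of the arm, so if yours is near the centromere, move it outwards.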